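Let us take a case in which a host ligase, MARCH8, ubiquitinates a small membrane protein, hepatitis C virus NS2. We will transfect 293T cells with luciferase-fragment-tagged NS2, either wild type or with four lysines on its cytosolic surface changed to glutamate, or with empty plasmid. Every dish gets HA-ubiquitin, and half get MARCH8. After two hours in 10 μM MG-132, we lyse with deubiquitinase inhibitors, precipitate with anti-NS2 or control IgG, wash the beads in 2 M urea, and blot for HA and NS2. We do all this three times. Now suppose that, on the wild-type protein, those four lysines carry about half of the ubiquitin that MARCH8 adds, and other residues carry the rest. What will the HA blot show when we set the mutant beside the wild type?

I start with what the substitutions do besides removing attachment sites. Four lysine-to-glutamate changes shift the charge by eight units, which could alter folding, membrane insertion or recognition by MARCH8. To overturn my prediction, that would have to nearly abolish ligase recognition or roughly double modification elsewhere. Surface positions usually tolerate glutamate, and nothing here places these at the MARCH8 interface, so neither extreme seems likely. The NS2 blot would reveal a large change in abundance or antibody recovery. An arginine version would help assign the sites rigorously, but I don't need it to predict the direction.

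Next I ask whether other ubiquitin could conceal the difference. Endogenous ligases will contribute, and 2 M urea may leave some ubiquitinated partners attached. That background would have to rival or exceed the MARCH8-dependent signal to blur a twofold drop badly. With ligase and substrate both overexpressed and the beads washed in urea, I expect it mainly to soften the contrast. The dishes lacking MARCH8 or NS2 will help me gauge it.

So I expect MARCH8 to produce a strong HA ladder or smear above tagged wild-type NS2, and a weaker but clearly visible one with the mutant. After normalising to precipitated NS2 and subtracting each construct's signal without added MARCH8, the mutant's increase should be roughly half the wild type's. The raw lanes may differ somewhat less, and the IgG and empty-plasmid lanes should be nearly blank. The remaining smear reflects the other attachment sites, possibly including lysines in the tag.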